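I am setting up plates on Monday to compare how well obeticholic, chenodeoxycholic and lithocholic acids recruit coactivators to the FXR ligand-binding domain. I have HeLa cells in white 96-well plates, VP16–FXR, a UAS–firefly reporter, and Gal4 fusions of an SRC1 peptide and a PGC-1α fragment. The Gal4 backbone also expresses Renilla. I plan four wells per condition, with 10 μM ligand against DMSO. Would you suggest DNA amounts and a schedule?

The most important change is to get an RXRα expression plasmid, free of Gal4 and VP16. With your present set, PGC-1α may look unresponsive to all three acids, and SRC1 may respond only faintly to obeticholic acid. Those would be false negatives. Having Gal4 on the DNA does not ensure that FXR can recruit without its partner, and neither does a potent ligand.

On Monday, give each well 50 ng reporter and 5 ng each of the VP16 and Gal4 plasmids. You need no separate Renilla. For both coactivators, try 0, 2.5, 5 and 10 ng RXRα, topping up with empty vector. Include RXR-containing wells with empty VP16 to check that induction requires FXR.

On Tuesday, at 24 hours, add DMSO, obeticholic acid or lithocholic acid.

On Wednesday, at 48 hours, read the plate. Divide each firefly/Renilla value by its matching DMSO value, and compare the DMSO baselines across doses.

Run your full comparison at the lowest RXR amount that responds clearly on repetition. The best dose is not established and constructs may differ. Report the outcome as recruitment with RXR present.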